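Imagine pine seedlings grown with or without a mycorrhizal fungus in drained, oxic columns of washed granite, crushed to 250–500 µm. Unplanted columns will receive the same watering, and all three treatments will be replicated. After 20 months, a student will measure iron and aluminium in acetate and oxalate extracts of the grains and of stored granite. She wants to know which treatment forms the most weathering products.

**1. Why should she not subtract the stored granite's yield to obtain the amount formed?**

The reagents attack starting material as well as products, and that contribution is not fixed. Such granite yields more before 20 months of leaching than after, even when washed, so subtraction gives negative amounts. Weathering might use up surfaces damaged by grinding, or material already in the rock might dissolve, age or become coated.

**2. How can she check her own batch?**

She should extract triplicates with reagent blanks initially, a few months in and at harvest. A decline rules out a constant baseline. The absence of a decline does not establish one, because new products can conceal a loss.

**3. What should she do if the yields decline?**

The comparison to try first is each planted treatment minus the equally leached unplanted columns, followed by mycorrhizal minus nonmycorrhizal. These differences are relative effects, and a claim of new minerals needs other evidence, such as microscopy. She should rank the treatments by acetate-extractable and oxalate-extractable iron and aluminium.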